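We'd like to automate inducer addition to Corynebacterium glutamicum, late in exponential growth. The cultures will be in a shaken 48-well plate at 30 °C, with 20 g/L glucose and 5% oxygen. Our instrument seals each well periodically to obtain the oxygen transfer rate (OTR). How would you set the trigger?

Each well will live off a meagre store that is only intermittently renewed. As withdrawals from such a store grow, its level drops and transfer out of it weakens, so the approach to a limit can be drawn out.

For you, that store is the oxygen above the liquid. Its decline probably contributes to the gradual flattening of methanotroph curves in flasks on lean gas. Your plate may do likewise, and a trigger near the plateau would then induce cells that are already restricted.

Plan for a shoulder that could last hours, and test for it with an uninduced plate at three filling volumes. Find where ln(OTR) first bends away from a line, and compare that with the plateau time. Fuller wells should bend earlier and finish lower if transfer is the constraint. Then set the trigger at an OTR safely within the straight section for your chosen fill.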